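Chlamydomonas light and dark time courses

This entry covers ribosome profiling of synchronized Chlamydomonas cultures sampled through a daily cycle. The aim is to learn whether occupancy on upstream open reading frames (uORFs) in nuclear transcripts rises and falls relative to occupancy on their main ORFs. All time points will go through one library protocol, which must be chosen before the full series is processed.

Collect fragments of about 20–38 nt, and run a pilot to see whether the shorter ones matter. In Arabidopsis and maize, the standard 27–36 nt window excludes footprints of about 21–25 nt that can be enriched near start codons. This probably lowers uORF-to-main-ORF ratios, although the bias is inferred and might be negligible. The short class is usually minor, and its yield is inconsistent across labs. For Chlamydomonas, these are grounds for a test.

1. Choose one light and one dark time point, with two or three replicates each, since any bias might vary over the cycle. Reuse wide-cut libraries if we have them.
2. Excise 20–38 nt from the monosome RNA, with markers at both limits. Take most care here, because reads can be filtered out later but cannot be added back. The window captures both sizes without guaranteeing truer occupancy values.
3. Plot 5′ and 3′ read ends around stop codons to define the classes. The pattern to look for is two periodic peak lengths with common 5′ ends and 3′ ends roughly 7–12 nt apart.
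4. Scale each class to its own total and look for relative enrichment of short reads at starts and stops. Do not reject a library because its short peak is low. Use this scaling only in plots, as it would overweight a rare class in the ratios.
5. Assign short leader reads to a uORF only when they are inside it and in frame, because some could come from sources other than ribosomes. Filter both classes and both ORFs identically. Include start and stop codons, where short reads may gather.
6. Calculate raw uORF counts divided by raw main-ORF counts for all footprints, and again for 27–36 nt reads. The second value mimics a narrow cut of the same sample.
7. Set the protocol. If the values nearly match, report a single ratio with its window. If they separate consistently enough to affect the light and dark comparison, process the whole series wide and report short, long and combined values.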